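Fluorescence lifetime imaging is meant to measure how long retinal cells glow after a light pulse. In dim images, summing each cell's photons before fitting gives longer lifetimes than fitting small groups of pixels, possibly because sparse counts miss the slow tail. Both methods can pass their fit checks.

What I take from this reading is that a method's own diagnostics say little about how far another method would move the answer. Now for my ferns.

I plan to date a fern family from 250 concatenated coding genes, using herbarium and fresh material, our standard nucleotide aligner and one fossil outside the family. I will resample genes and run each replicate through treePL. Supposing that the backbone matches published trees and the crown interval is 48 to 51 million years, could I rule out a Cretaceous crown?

Resampling genes is an internal diagnostic too, since every gene has been through the same processing, and any distortion common to them survives each draw. My pipeline corresponds to the choice of photon pooling, and my tidy backbone to the passed fit check. I could exclude the Cretaceous on an interval that is far too narrow. Unlike the lifetimes, though, my age has no expected direction of shift, so I need several alternatives.

In flowering plants, processing alone can move a treePL age by tens of percent with the backbone unchanged. That evidence is thin, and for ferns it is a suspicion to test. I will add a codon-aware alignment and filter both versions at 15%, 50% and 80% of genes per sample. Each gets fresh branch lengths, cross-validation and bootstrap dating under the same calibration. I will report the full spread, and reject a Cretaceous crown only if even the oldest version excludes it under other defensible fossil ages and clock models.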